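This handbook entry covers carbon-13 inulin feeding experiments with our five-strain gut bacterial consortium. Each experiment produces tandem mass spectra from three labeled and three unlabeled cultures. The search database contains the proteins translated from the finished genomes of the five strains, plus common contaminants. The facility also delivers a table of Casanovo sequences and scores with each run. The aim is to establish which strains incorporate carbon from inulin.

1. Search the complete genome-derived database as usual. Strict score filtering beforehand matters when entries are predicted from spectra, because wrong variants of equal mass can then displace true peptides. These entries come from genomes, so no such fitted competitors are present and the Casanovo scores are irrelevant.
2. Use tryptic cleavage and a 1% false discovery rate, since the entries are whole proteins and ordinary decoy control is appropriate.
3. Quantify incorporation against the unlabeled cultures, using strain-specific peptides because shared ones cannot distinguish the consumers.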